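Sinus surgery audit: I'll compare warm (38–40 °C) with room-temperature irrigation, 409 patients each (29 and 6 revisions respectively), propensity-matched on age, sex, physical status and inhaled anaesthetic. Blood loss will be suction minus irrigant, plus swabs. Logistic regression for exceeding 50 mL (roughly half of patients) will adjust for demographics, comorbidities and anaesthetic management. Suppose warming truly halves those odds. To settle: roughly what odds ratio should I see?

With about half of all patients exceeding 50 mL, a true odds ratio of 0.5 corresponds to roughly 41% of the warm group and 59% of the room-temperature group. Any bias has to be judged against that gap of about 17 percentage points.

Revision surgery is neither matched nor adjusted for, and it makes up 7.1% of the warm group against 1.5% of the comparison group. Although this is nearly a fivefold difference, the excess is only 23 patients. If revision tripled the odds of exceeding 50 mL, the gap would narrow by about 1.5 points and the odds ratio would move to roughly 0.53. Even if every revision exceeded the threshold, it would reach only about 0.58. The imbalance is too small to conceal the effect, and excluding the 35 revisions would provide an easy check.

Errors in suction minus irrigant also deserve thought, because those that depend on temperature need not cancel. Saline contracts by roughly 0.5% on cooling from 39 °C to room temperature, so measuring it warm going in and cool coming out would understate blood loss by about 1 mL per 200 mL used. This error disappears if input is taken from labelled bag volumes, although slightly greater evaporation could also favour warming. A systematic difference of roughly 5 mL, depending on the spread of losses, would be needed to move the odds ratio to 0.4. That would take litre-scale irrigation measured warm or prolonged standing in open bowls, neither of which is indicated. Swallowed and spilled fluid should be similar between groups and would mainly blur the threshold, weakening the association slightly.

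The expected odds ratio is therefore about 0.5, perhaps 0.53 if revisions bleed more, with a 95% confidence interval of roughly 0.4 to 0.7 at this sample size.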